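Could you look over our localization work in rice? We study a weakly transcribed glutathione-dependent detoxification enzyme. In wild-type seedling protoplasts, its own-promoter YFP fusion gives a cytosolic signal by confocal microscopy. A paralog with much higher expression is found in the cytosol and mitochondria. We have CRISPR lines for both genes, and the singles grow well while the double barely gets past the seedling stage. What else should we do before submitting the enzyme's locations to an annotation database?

Image your existing fusion in protoplasts from the paralog's knockout, side by side with wild type. A low-abundance protein can escape detection in one compartment as long as its dominant, redundant paralog is present, even when you push the microscope's sensitivity. Your mutants suggest a shared function, and the paralog's distribution makes mitochondria the place to look.

1. Confirm that the paralog's CRISPR allele is a true knockout. Use the healthy single line, since the double's poor condition would confuse the interpretation.
2. Prepare protoplasts from that line and wild type on the same day, and give both the own-promoter plasmid. Spend most of your effort here, because this pair can expose a hidden pool without a promoter change.
3. As a second test, give wild-type cells the fusion under a strong promoter, such as maize ubiquitin. This asks whether abundance limits detection.
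4. Stain mitochondria with a dye separable from YFP. Include the tagged paralog as a positive control, and set thresholds using dye-only cells of each genotype.
5. Image roughly 24 hours after transfection, holding settings constant across genotypes. Expose for the mitochondria and assess overlap in individual optical sections, because projections can superimpose separate structures.
6. Count the fraction of positive cells in each of several independent preparations.
7. Measure your gene's transcript in both genotypes to see whether the knockout induces it.

Mitochondrial labeling in both the knockout and the strong-promoter sample supports targeting. Labeling with the strong promoter alone could be mistargeting. Seek corroboration from wild-type mitochondrial proteomics or rescue with a mitochondria-restricted version.

Annotate each location with its genotype and promoter, since the mutant cannot tell you how much normally resides there. This approach rests on qualitative evidence from one Arabidopsis gene pair, and the mechanism is unknown. If you see the effect in rice, check that it recurs with a second knockout allele.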